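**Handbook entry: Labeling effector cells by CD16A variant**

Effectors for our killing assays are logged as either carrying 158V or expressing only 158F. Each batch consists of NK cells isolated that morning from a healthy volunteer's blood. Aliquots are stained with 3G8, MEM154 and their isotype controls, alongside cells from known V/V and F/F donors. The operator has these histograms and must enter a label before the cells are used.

The usual approach reads weak MEM154 staining as F, which can mislabel V-expressing NK-92 transfectants, probably because their receptor density is low. Fresh blood NK cells carry abundant CD16A, so the usual reading applies here.

1. Confirm bright 3G8 staining, because this clone detects both variants.
2. Check that MEM154 separates the reference donors, because they are the same cell type as your sample.
3. Log strong MEM154 staining as "V carrier" and weak staining resembling the F/F reference as "F only," because MEM154 binds strongly only to V.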